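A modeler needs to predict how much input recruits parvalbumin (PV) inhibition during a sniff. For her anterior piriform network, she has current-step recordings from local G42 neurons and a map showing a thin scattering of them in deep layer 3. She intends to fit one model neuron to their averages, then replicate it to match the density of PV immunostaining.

The thin, deep scattering suggests selective labeling. If type i has abundance nᵢ, labeling probability pᵢ and mean property xᵢ, recordings average to Σnᵢpᵢxᵢ/Σnᵢpᵢ. Lowering every probability proportionally preserves that mean, whereas changing which types are labeled shifts it.

Piriform G42 cells are indeed different: they adapt and have roughly 450 MΩ resistance, against 75 MΩ for PV-Cre cells. Since I = ΔV/R, equal steady depolarization takes one-sixth the current, so modeled inhibition would engage too easily. Replicating cells cannot repair that. Fit local PV-Cre recordings instead.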